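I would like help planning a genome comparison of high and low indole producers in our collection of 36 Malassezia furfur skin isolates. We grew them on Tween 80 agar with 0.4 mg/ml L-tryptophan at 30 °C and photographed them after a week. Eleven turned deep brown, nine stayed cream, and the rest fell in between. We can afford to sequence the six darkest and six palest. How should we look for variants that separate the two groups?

Check the groups before sequencing. Tween 80 agar can leave a capable producer pale at this dose, because pigmentation depends on strain, carbon and inorganic sulfur as well as nitrogen. Your variants could end up tracking response to that agar instead of indole capacity.

1. Rescreen all 36 on peptone-free mDixon. Per litre, use 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar. Add no peptone or ammonium, so that tryptophan is the main nitrogen source.

2. Include 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan at 30 °C, and photograph on days 4 and 8. Score colonies and surrounding agar against each isolate's zero-dose plate, correcting for medium colour with uninoculated plates. Rank before colour saturates.

3. Retest pale isolates for about ten days on minimal medium. Per litre, use 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar, with the same doses. Any that brown have a medium-dependent phenotype and must leave your low group.

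4. Follow the shortlist in liquid medium for a week. Divide the blank-corrected OD400 of cell-free supernatant by culture OD600 to correct for growth.

5. Confirm by LC-MS, with and without tryptophan, since pale cultures can still make indoles. Accept a low producer only if it grows comparably, stays pale on both bases and is low in your compounds of interest.

The evidence on these media is limited and visual, so nobody can say how many labels will change. Comparing old and new photographs will tell you. Then sequence the confirmed extremes and compare variants, allowing for relatedness among isolates. Treat any hits as candidates for production in culture, which may differ from production on skin.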